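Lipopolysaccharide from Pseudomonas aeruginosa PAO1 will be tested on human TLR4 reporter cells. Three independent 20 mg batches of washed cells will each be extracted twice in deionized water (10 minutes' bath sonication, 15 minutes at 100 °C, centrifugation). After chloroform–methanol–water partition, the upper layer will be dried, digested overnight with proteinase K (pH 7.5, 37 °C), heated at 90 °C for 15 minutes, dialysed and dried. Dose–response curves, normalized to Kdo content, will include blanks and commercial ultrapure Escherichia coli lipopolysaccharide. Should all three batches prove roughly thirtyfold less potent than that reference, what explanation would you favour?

Lower potency could reflect either native lipid A structure or damage during preparation, and agreement between batches would not exclude systematic damage. However, removing ester-linked acyl chains efficiently normally takes alkali, while cleaving the Kdo linkage or glycosidic phosphate takes hot acid. About 45 minutes of total heating near neutrality should cause little of either, and bath sonication and neutral chloroform–methanol mainly rearrange aggregates. A thirtyfold loss through inactivation would require roughly 97% of the active molecules to be lost, or extensive conversion to antagonists, which is implausible under these conditions.

Normalization could also shift the curves. Both organisms typically carry two Kdo residues per molecule, although core substitutions affect their recovery in colorimetric assays. That might introduce a severalfold error, but hardly thirtyfold, and undercounting Pseudomonas Kdo would make its LPS appear more potent.

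The favoured explanation is therefore a real difference in lipid A. Laboratory-grown PAO1 makes largely penta-acylated lipid A with relatively short, 10- and 12-carbon chains. This drives human TLR4–MD-2 dimerization much less effectively than the hexa-acylated, mostly 14-carbon E. coli form. Roughly thirtyfold lower potency fits that difference well, although assigning the exact acylation pattern would require mass spectrometry.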